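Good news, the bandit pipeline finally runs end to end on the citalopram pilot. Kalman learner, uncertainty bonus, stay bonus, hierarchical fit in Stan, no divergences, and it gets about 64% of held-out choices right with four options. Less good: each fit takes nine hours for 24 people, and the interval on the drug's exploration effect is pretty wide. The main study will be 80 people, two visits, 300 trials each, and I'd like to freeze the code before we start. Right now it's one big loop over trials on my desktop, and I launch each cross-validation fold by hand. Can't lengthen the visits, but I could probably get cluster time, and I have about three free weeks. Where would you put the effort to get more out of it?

I'd spend one week on speed and the other two on checking the stay bonus and simulating the main study, since a precise, unbiased drug effect is what matters. Going from 24 to 80 people should by itself shrink the interval to roughly 55% of its width, assuming the same design.

- Profile the Stan code first. If the Kalman noise parameters can be fixed, precompute the means and variances, leaving a much faster choice model. Otherwise, split the likelihood by participant with reduce_sum. Try non-centred effects and stop saving trial-level quantities you don't need.
- Get the cluster time and submit folds as a job array, with four parallel chains each. Five folds is plenty.
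- Model both visits jointly, with a within-person drug effect, random slopes and a visit term. Let the drug affect stickiness and temperature too, so those changes aren't mistaken for exploration.
- Before freezing, compare the stay bonus with a decaying choice trace, with drug shifts on both its weight and its update rate. Longer habits resemble uncertainty avoidance, so a drug that weakens them could hide a fall in exploration. Your 64% is respectable, but also check simulated switching against real behaviour.
- Cross-validate both versions with a simpler exploration bonus too: the number of distinct other options sampled since each was last chosen (0 to 3). It may fit as well as Kalman uncertainty or better.
- Simulate and refit 50 to 100 studies at the smallest effect you care about. Check that shifts in the trace alone aren't recovered as exploration effects. If power is poor, try reward schedules that separate uncertainty from value, or replace some free trials with forced ones.

Keep the last few days for confirming that the fast code reproduces the original posterior under the same model, pinning software versions and preregistering one primary contrast.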